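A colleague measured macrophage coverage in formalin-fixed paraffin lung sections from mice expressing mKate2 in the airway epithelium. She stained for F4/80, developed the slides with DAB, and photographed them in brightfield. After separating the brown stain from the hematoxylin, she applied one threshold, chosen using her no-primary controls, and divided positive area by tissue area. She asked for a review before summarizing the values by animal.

Her analysis can go ahead. Native mKate2 fluorescence can outlast paraffin processing, which matters when a dye such as Alexa Fluor 594 is measured through filters that also collect the reporter. Here, however, she measured light absorbed by DAB in brightfield. Any remaining fluorescence makes no meaningful contribution to that image, so there is no reason to restain or add a fluorescence control. She should make the usual check that the selected pixels follow stained cells and exclude folds, then average the fields within each mouse.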